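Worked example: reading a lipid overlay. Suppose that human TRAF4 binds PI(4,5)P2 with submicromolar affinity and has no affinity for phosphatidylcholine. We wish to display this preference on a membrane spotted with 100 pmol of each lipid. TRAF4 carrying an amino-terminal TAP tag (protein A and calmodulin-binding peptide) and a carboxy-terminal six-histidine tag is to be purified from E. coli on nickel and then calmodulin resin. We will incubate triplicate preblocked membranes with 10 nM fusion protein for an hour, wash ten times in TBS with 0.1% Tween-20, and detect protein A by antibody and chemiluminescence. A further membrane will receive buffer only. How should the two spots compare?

The signal depends on how much fusion protein remains on each spot after washing. Although 10 nM may be below the dissociation constant, 100 pmol of lipid makes a dense patch of binding sites. TRAF4 forms trimers that can engage several headgroups at once, which slows its loss during washes, and chemiluminescence needs very little retained protein. Phosphatidylcholine offers it nothing to hold.

Could the tags produce the signal instead? The calmodulin-binding peptide is basic and might have some attraction to an acidic lipid, while six histidines carry little charge at the pH of TBS. To mislead us, tag binding would have to rival that of TRAF4 at 10 nM and survive ten washes in salt and detergent, which is unlikely. We have also taken TRAF4's affinity as given, so a small contribution on PI(4,5)P2 would leave the ranking unchanged.

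The buffer-only membrane should be blank. On all three protein-treated membranes, the PI(4,5)P2 spot should give a clear signal, while the phosphatidylcholine spot stays at or near background.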